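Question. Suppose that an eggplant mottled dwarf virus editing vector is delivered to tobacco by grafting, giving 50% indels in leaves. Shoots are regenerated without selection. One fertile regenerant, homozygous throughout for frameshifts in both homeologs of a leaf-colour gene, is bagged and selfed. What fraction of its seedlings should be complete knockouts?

Model answer. A leaf measurement is offered ahead of a prediction about whole plants, with tissue culture in between. Such a figure misleads if culture favours some cells and the plants being counted are an unsorted sample of what emerges.

With this vector, the edited fraction of regenerants is only about half the leaf frequency, apparently because infected cells regenerate poorly. Graft orientation matters too: a tobacco rootstock under an inoculated Nicotiana benthamiana scion gets roughly three times the editing of a tobacco scion.

Both effects may have made this parent harder to find, but its genotype is given. It has no intact copy to transmit, so every gamete carries both frameshifts. Expect all the seedlings to be complete knockouts. Sow the number needed, with the ordinary allowance for germination, and apply no discount for regeneration.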